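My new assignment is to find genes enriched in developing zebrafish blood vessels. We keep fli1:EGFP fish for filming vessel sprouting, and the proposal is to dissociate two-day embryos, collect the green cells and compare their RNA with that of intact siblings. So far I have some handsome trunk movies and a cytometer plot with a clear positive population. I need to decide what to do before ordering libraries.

Those movies show where we chose to look. The cytometer cannot recognise a vessel, and this line also marks pharyngeal arch mesenchyme and some blood cells, whose genes would pass as vascular. First I will survey entire two-day embryos at high gain and list everything green. Then I will pilot several gates, measuring sorted-to-whole-embryo qPCR ratios for endothelium, every other green tissue and one dark tissue. Lingering dark-tissue markers would suggest tightening the gate. If arch markers rise as much as endothelial ones, I need a different or second label, itself validated.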